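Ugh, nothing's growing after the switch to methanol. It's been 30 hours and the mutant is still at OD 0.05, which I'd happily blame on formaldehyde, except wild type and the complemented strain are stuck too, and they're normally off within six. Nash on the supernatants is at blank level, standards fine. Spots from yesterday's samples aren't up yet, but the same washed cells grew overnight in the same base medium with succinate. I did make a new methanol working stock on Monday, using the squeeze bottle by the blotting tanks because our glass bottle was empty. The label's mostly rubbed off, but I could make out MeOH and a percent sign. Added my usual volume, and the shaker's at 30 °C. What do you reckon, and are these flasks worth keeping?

I'd blame the squeeze bottle. Beside the blotting tanks, "MeOH" with a percent sign could well be 10 or 20% methanol or transfer buffer, so your cells may have had a fraction of their usual carbon. Growth on succinate clears the cells and base medium, while the stalled wild type and blank Nash argue against formaldehyde poisoning. The other candidate is something inhibitory in that bottle, such as acetic acid from destain or SDS. That becomes likelier if your usual dose is generous, since a fifth of 125 mM should still give visible growth.

Discard Monday's stock and make another from a labeled reagent bottle, borrowing one if necessary. Ask whoever runs the blots what's in theirs, and try a little in a tube: an acidic pH suggests destain, and lasting foam suggests SDS. Check the pH of one culture too.

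Keep the flasks for one more day as a test. Split a stalled wild type culture and give half your normal dose of good methanol. Alongside, put fresh washed wild type into fresh medium with the good stock, Monday's stock, or both. If the top-up rescues growth and the mixture grows, the stock was just too weak. If the good stock works alone but the mixture fails, there's an inhibitor. If even the good stock fails, remake the medium and trace elements, since methanol dehydrogenase needs calcium or lanthanides in a way succinate growth doesn't.

Yesterday's spots are too young to worry about, as methylotroph colonies often take three or four days. Even if the flasks recover, though, don't use them for the comparison, because 30 hours of starvation could affect each strain's lag differently. Start fresh succinate precultures of all three today so you can repeat as soon as the stock checks out. Your mutant hasn't had a fair test yet.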